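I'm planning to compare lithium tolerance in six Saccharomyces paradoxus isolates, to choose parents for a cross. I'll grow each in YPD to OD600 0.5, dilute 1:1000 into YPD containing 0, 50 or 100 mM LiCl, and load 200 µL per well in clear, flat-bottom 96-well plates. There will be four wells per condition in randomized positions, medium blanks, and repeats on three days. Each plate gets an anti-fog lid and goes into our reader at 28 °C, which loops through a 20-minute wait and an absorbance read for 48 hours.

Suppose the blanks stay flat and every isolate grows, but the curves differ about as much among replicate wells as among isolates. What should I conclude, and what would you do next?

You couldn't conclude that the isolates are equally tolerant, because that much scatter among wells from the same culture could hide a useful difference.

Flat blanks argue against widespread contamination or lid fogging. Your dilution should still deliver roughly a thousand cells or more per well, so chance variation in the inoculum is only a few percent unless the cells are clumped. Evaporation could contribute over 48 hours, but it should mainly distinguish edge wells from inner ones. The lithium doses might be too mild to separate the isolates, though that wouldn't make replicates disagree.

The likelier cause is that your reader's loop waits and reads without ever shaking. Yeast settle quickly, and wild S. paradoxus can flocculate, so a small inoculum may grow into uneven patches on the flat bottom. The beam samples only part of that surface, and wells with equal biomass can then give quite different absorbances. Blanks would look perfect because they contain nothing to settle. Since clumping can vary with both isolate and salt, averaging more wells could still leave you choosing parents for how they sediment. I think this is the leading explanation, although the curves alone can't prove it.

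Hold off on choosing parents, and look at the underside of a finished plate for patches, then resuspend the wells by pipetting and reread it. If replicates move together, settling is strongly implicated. The remedy depends on what makes the sediment patchy, because a uniform layer would read much the same wherever the beam crossed it. Are there enough founders to cover the floor? Diluting 0.5 by a thousand gives OD600 0.0005, which is plenty for counting statistics but may leave each cell to build an isolated colony. That makes starting density the first thing to change.

Two further points rest on a small amount of experimental evidence, and no argument would supply them. Ordinary reader agitation can gather yeast into clumps, and still wells tend to form reproducible lawns when started at around OD600 0.01. That value is a starting point for your isolates and reader.

Pilot a 1:50 dilution beside your present 1:1000, with four unshaken 200 µL wells each, with and without lithium, and look underneath after a day. If the denser wells show lawns and matching curves, run your three days that way and rank each isolate against its own untreated growth.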